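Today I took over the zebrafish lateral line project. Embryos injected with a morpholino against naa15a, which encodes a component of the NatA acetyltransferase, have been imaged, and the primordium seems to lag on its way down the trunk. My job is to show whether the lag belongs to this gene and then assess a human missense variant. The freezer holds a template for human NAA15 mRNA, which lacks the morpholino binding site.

A subunit of an obligate complex restores function only to the extent that it finds its partner. NAA15 works with the catalytic subunit NAA10, and I cannot assume the embryo has enough to spare just because I left that gene alone. If I inject only NAA15 and nothing improves, I might wrongly dismiss the phenotype as a morpholino artifact. Above all, then, I need NAA10 mRNA to inject with it.

First I will express NAA15 with and without NAA10 and blot the soluble fraction beside the total lysate. If NAA15 aggregates alone or is stabilized by NAA10, that is my warning.

Next come the injections. Besides control morpholino, I need knockdown embryos given an irrelevant mRNA, NAA15, NAA10, or both. Mixing the messages and injecting at the one-cell stage should put them in the same cells together. I will also give NAA10 and the mixture to embryos without knockdown, in case excess protein disturbs migration.

Holding NAA10 steady, I will raise NAA15 in small steps and settle on the least that rescues completely. I should measure distance traveled while control primordia are still moving, before slow ones can catch up, and judge every rescue against both control and knockdown.

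If only the mixture works, I have support for a specific effect that depends on the partner. Knocking down naa10 should then give a similar lag. Swapping in catalytically inactive NAA10 will tell me whether acetylation is needed.

The variant waits until wild-type rescue works. It gets NAA10 too, with protein levels matched to wild type. Even if it rescues, I cannot call it benign, because extra partner could hide instability. I will assay its solubility and the complex's activity separately.

I am borrowing this reasoning from a single complex in mouse cortex, so my own groups must show whether it holds in fish.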